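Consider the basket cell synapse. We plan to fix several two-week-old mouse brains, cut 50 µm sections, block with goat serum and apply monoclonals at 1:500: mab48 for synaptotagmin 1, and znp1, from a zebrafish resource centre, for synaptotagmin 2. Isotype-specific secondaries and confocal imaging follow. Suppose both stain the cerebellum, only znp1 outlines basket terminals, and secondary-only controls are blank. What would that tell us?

Let's picture what we have. Basket terminals wrap the Purkinje cell body and gather around its initial segment, so their outline is distinctive. One antibody draws that outline, while the other stains elsewhere in the cerebellum. That second observation tells us that mab48 works in this fixed tissue, which makes its absence from the baskets informative.

Could znp1 be seeing something else? It comes from zebrafish work, and our blank controls say nothing about what a primary binds. But its established target is synaptotagmin 2, which is well conserved, and it recognises the mouse protein. The obvious alternative is the close relative synaptotagmin 1, yet if that were producing the basket signal, mab48 should outline the baskets too. We would need some other protein, concentrated in those terminals and bound strongly enough to explain the whole pattern. That's possible but unlikely, particularly as synaptotagmin 2 is characteristic of fast, parvalbumin-containing inhibitory terminals. Knockout tissue would be the definitive check, but our reading needn't wait for it.

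We're also putting mouse antibodies on mouse tissue, so the secondaries could detect endogenous immunoglobulin. The blank secondary-only sections rule out a meaningful contribution from that. Isotype-specific secondaries keep the two labels apart, and crossover would make the patterns more alike, whereas we see them differ.

So we'd conclude that, at two weeks, basket cell terminals contain synaptotagmin 2 and have little or no detectable synaptotagmin 1, which is present at other cerebellar synapses. That makes synaptotagmin 2 the leading candidate for the calcium sensor of fast GABA release onto Purkinje cells here. We can't exclude a small amount of synaptotagmin 1 or compare abundance from the brightness of two different antibodies. To establish function, we'd next record basket–Purkinje pairs in synaptotagmin 2 knockouts and wild types.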